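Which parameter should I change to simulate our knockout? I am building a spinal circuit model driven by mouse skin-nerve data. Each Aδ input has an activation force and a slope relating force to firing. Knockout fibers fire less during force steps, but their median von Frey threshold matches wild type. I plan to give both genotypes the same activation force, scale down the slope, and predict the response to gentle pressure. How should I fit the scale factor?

Filament thresholds are rounded up to the next available force, often about double the previous one, so matching medians can conceal a substantial shift. If you fix activation force, your fit will blame every missing spike on slope. The model could then predict firing under gentle pressure where knockout fibers are silent.

Measure that parameter first. Drive a feedback-controlled probe into each fiber's most sensitive spot, starting with 0 to 100 mN over 10 seconds, and take the force at the first spike. Use one tip and rate for both genotypes, and treat nonresponders as above the maximum.

Then fit the step data with firing = slope × max(0, force − threshold), using each fiber's ramp threshold. Your scale factor is the knockout slope divided by the wild-type slope. Share an activation force only if the confidence interval for the threshold ratio excludes a meaningful shift.

Support for the ramp's greater sensitivity is indirect, so collect filament values alongside for comparison. If new recordings are impossible, simulate both explanations and call threshold unresolved.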